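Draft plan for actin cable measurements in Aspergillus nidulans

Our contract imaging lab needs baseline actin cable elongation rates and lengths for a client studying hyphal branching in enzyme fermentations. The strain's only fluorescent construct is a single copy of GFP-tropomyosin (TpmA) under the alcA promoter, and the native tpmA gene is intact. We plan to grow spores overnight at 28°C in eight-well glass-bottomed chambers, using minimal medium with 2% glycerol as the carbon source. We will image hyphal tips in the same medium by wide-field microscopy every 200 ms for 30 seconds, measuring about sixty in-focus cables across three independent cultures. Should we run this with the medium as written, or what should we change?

The carbon source matters here because it sets how much reporter the hyphae make. The alcA promoter is repressed by glucose, strongly induced by ethanol or threonine, and derepressed on glycerol, which gives modest expression. I want enough GFP-tropomyosin to see cables without loading them heavily, since tropomyosin stabilises actin filaments and an excess could alter both length and turnover. Glycerol puts the strain in the appropriate range.

Would the signal be too faint without an inducer? Wide-field imaging collects light efficiently, the hyphae are thin and grow along the glass, and each cable carries many tropomyosin molecules. Extra expression would also raise cytoplasmic background, so I see no clear gain. The intact native gene means that growth does not depend on the tagged copy supplying all the tropomyosin, and there is no second fluorescent construct whose expression needs accommodating.

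I also wonder about relevance to the fermentations, because growth on glycerol is slower than on glucose and may differ from growth on the client's feedstock. But the request is for a baseline in defined conditions, and switching to glucose would suppress the very marker being measured. Overnight germlings should not exhaust 2% glycerol, and imaging in their growth medium avoids a nutritional shift.

The acquisition seems suited to the job as well. A cable elongating at around half a micrometre per second advances about 0.1 µm per frame, so it can be followed smoothly, and 150 frames allow several micrometres of growth while keeping illumination brief. Restricting measurements to in-focus cables limits truncation errors, and sixty cables across three cultures is reasonable for a descriptive baseline.

I would run the plan as written, using minimal medium with 2% glycerol for both overnight growth and imaging. I am confident that this medium suits the strain and the measurement.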